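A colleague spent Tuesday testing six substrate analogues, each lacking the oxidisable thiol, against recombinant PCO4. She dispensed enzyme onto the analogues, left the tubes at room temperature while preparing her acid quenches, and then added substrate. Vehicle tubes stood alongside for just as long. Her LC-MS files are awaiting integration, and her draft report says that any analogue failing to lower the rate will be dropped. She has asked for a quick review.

These runs cannot justify dropping an analogue. While the tubes stood, PCO4 was exposed to mimics that it could not turn over. Such exposure can raise its subsequent rate several-fold, enough to disguise inhibition as activation. Matching the wait in the vehicle tubes does not help, because that enzyme encountered no mimic.

She should repeat the assay with each analogue in a double-strength substrate mix, starting the reaction with an equal volume of double-strength enzyme. A parallel set should have the analogue in the enzyme mix for a timed six minutes at 25 °C. Both sets need the same hold and their own vehicle and unrelated-peptide controls.

After fitting each linear range, she should divide by the corresponding vehicle rate. Inhibitors are those whose simultaneous-addition ratio lies below one beyond control scatter, confirmed by dose-response in that order. A larger ratio after preincubation points to priming, and a smaller one points to slow inhibition. An analogue near one may still bind, since adding the peptides together does not always eliminate enhancement.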